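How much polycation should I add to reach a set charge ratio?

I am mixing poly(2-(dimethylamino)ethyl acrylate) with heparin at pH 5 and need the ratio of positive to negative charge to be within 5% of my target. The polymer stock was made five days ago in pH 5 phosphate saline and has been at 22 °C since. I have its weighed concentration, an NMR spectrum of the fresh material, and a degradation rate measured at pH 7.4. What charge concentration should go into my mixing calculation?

Most people would divide the pH 7.4 rate by 250, find negligible loss and use the weighed concentration. That would probably miss your tolerance. For this polymer, pH 5 buys only about a sevenfold slowdown during the fast first day and about twentyfold thereafter.

Using a rough initial rate of 0.016 per day throughout gives a cautious estimate of 1 − exp(−0.016 × 5), or about 8% hydrolysed. The slower second phase should make it somewhat less. Each cleavage also replaces a bound amine with a carboxylic acid, so net charge can fall by up to twice the hydrolysed fraction.

Measure today's released fraction x by proton NMR, and check the pH. If C is the original side-chain concentration, the polymer's net charge concentration is C[a(1 − x) − bx], where a and b are the ionised fractions of amine and acid at your mixing pH. Those can be estimated by titration.

For future stocks, measure early and late rates, k1 and k2, at pH 5. Beyond their breakpoint t1, use x = 1 − (1 − x0)·exp[−k1·t1 − k2(t − t1)], where x0 is the starting loss. Alternatively, dissolve fresh polymer just before mixing.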